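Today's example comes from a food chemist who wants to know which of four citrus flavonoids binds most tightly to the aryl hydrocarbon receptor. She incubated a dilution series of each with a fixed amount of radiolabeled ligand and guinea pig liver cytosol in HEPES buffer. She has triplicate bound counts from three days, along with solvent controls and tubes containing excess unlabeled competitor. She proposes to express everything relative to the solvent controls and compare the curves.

With this receptor, always ask what liquid the controls were sitting in. When living reporter cells receive fresh DMEM, the medium itself can activate the receptor strongly, even after dark storage, and fetal bovine serum holds that back by a different amount each time. The control is then already stimulated. In that setting, you would move a short exposure into phosphate-buffered saline or pure adult human serum.

Now look at her tubes. They contain liver cytosol in a simple buffer, and culture medium never enters the experiment. Her solvent controls are a sound reference, so we can proceed just as she proposes.

First, confirm that the tubes received equal protein, tracer and solvent. Then, for each day, average the solvent controls to obtain total binding. Average the tubes with excess competitor to obtain nonspecific binding, which is tracer stuck to things other than the receptor.

Second, subtract that nonspecific value from every reading. Percent specific binding is 100 × (sample − nonspecific)/(total − nonspecific). Use the controls from the same day throughout.

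Third, plot that percentage against the logarithm of flavonoid concentration and fit a sigmoidal competition curve. Read off the IC50, the concentration that displaces half the specifically bound tracer. If a curve never falls to half, report the IC50 as above the highest soluble concentration tested.

Fourth, fit each day separately, average the log IC50 values and give their uncertainty. Under matched conditions, a lower IC50 indicates tighter apparent binding. Do not insist on an order for compounds whose differences are within the daily scatter.

Finally, word the conclusion to fit the measurement. Both agonists and antagonists displace tracer, so these curves tell her about binding, which is the question she asked.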